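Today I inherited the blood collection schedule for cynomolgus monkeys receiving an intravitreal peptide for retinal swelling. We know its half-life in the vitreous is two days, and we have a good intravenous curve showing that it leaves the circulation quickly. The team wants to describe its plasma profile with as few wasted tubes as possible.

I can't equate leaving the vitreous with entering blood. An intervening stage can be almost equally slow, so first-day sampling might miss the maximum. Support for that is thin and inconsistent, so I'll test it.

Holding vitreal and intravenous rates fixed, I'll simulate immediate transfer alongside a transit compartment whose exit rate starts at the vitreal rate and varies threefold either way. I'll schedule closely spaced draws from hour one through day six, tapering to day twelve. Then I'll fit that exit rate to plasma and see which curve matches.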